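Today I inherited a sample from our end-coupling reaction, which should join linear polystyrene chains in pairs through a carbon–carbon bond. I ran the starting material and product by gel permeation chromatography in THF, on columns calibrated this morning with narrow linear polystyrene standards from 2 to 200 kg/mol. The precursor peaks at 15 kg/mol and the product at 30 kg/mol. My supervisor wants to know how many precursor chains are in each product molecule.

What matters most is checking that the standards behave like my sample. With folded proteins they may not, because shape, dissociation or a stray disulfide can produce a convincing but wrong subunit count, and I would need shape-independent masses at several concentrations. Here I am comparing linear polystyrene with linear polystyrene in the same solvent, and the covalent link survives dilution. Elution therefore gives molar mass reliably. I will divide 30 by 15 and report two precursor chains per molecule for the main product, with no further measurement needed.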